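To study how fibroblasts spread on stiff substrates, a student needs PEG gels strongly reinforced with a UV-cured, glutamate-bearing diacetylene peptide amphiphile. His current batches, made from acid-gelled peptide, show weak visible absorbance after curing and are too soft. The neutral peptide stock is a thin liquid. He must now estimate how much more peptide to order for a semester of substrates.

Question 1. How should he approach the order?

He should try curing the pH 7 liquid before budgeting for more peptide. Poor polymerization may explain the softness.

Question 2. Why might a liquid do better?

It can already contain fibers. Suppressing their charge encourages gelation but can hinder reaction, apparently by altering the required packing.

Question 3. What should determine the quantity?

Because neutrality isn't established as universally best, he should irradiate 5 mM samples at pH 5, 7 and 9 and maximize integrated 400 to 700 nm absorbance. He then sizes the order from gels made at that pH and tested in culture medium.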